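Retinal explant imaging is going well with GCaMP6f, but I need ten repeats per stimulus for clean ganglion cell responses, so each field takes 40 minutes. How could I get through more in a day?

I'd shorten the stimulus set first. Ten repeats in 40 minutes means four minutes per pass, so keep only the conditions you analyse, use eight directions or fewer, and trim gaps to two or three seconds where responses have returned to baseline.

Then check whether everything needs ten repeats. Rerun your analysis on the first three, five and seven from existing recordings, and compare tuning or classification with the full set. Three to five often suffice for chirps and moving bars, and five would bring you to 20 minutes. Check that you aren't selectively losing weakly responding types.

If you do need ten, improve the single trials. Keep the bath at about 32 to 35 °C with fast, well oxygenated perfusion, and let the retina adapt to the scanning for 30 to 60 seconds before starting. Be sparing with laser power, since the laser itself drives photoreceptors.

You can also get more cells per field by zooming out, provided you keep about six to eight pixels across each soma, roughly 8 Hz or faster, and stimulus coverage of every receptive field.

Finally, run a one minute test stimulus before committing to a field, and keep the other retina dark in oxygenated Ames' medium so fresh tissue is ready for the afternoon.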